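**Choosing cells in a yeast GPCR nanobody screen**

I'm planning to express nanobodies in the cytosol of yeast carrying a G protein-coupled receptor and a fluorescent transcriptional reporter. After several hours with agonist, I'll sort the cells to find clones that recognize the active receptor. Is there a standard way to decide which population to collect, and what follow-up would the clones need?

**Best answer**

Active-state binding does not fix the direction of a yeast reporter's response. AD101 abolishes the adenosine A2A receptor's agonist response from the cytosol. Meanwhile, related nanobodies against a point-mutant angiotensin receptor, AGTR1, increase its response roughly two- to tenfold or more in agonist-secreting yeast, without increasing basal output. Perhaps they bring enough additional receptor to the surface to outweigh competition with G protein. Whatever the reason, the intuitive dim gate loses them, and other receptors could fall on either side.

The most valuable work therefore comes before the sort.

1. Express a known active-state binder and an irrelevant nanobody separately, using exactly the strain and format you'll screen.
2. Read both at zero, intermediate and maximal agonist, and correct for culture density. You are learning which way that binder pushes output, and nothing about why.
3. To find its relatives, collect bright cells after an increase or dim cells after a decrease. If you see neither, confirm binder expression and agonist response, then save each tail separately. Save both as well if your library is diverse or you lack a known binder.
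4. When pursuing enhancers, try the agonist level with the best separation between binder and control. Gate loosely enough to catch a doubling, then counter-sort without agonist and retain baseline cells. This recipe rests on individual clones, so how well it enriches a library is still open.
5. Retest bright clones and retain those consistently above control, even if their surface receptor hasn't risen. Among dim clones, reject any missing the receptor or reporter.
6. Confirm that hits increase the target's agonist affinity and don't affect an unrelated receptor.

If you specifically want AD101-like A2A blockers, or extracellular nanobodies that compete with agonist, go straight to dim cells. Otherwise, follow your measured binder for its relatives and keep both tails for everything else.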